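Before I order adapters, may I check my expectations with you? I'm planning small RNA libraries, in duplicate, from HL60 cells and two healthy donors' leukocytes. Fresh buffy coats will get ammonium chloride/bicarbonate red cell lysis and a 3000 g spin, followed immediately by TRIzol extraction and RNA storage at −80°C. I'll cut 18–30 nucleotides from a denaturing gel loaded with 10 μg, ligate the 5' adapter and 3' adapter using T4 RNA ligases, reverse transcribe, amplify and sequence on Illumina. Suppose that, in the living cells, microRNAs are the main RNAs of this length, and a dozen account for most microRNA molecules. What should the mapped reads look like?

Let's start with what this method needs. It was established on cultured cells and tissues yielding intact RNA, and it relies on microRNAs carrying a 5' phosphate and a 3' hydroxyl, while little else of that length does. HL60 fits well. Leukocytes deserve a second look, because granulocytes are rich in RNases and ribosomal RNA is so abundant that slight breakdown could populate our gel slice.

Could fragments swamp us? They would have to rival microRNAs among ligatable molecules. Our cells are fresh, ammonium chloride largely spares leukocytes, and TRIzol follows immediately. Moreover, RNase A-type cleavage leaves 5' hydroxyls and 3' or cyclic phosphates, which ligate poorly without end repair. We should therefore get only a minority background.

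Ligases also favour certain sequences and structures. That can shift individual microRNAs severalfold or more and reshuffle the leaders, but is unlikely to flatten such a skewed distribution.

So we expect mapped reads to be mostly microRNAs, peaking near 22 nucleotides, with roughly a dozen species taking most of those reads and a long tail of rare ones. Some rRNA, tRNA and mRNA fragments will appear, perhaps more in the donors. We can order the adapters, remembering that read rank only approximates cellular abundance.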